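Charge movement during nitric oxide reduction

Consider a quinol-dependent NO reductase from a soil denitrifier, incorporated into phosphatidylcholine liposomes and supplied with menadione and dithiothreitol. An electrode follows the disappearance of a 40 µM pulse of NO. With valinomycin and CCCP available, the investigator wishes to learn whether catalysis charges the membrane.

Collapsing an opposing gradient should accelerate turnover, but the customary ionophore pair can conceal this response. If valinomycin directly removes a third of the enzyme's activity, a 1.5-fold stimulation vanishes. Susceptibility is not established for every reductase, so first compare each compound, and the pair, with solvent in detergent. Then apply a non-inhibitory protonophore alone to fresh liposomes. Calculate the respiratory control ratio, uncoupled rate divided by coupled rate, where separate traces pass through the same low NO concentration, typically 5–10 µM. Earlier slopes can mislead because abundant NO may preferentially inhibit uncoupled turnover.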